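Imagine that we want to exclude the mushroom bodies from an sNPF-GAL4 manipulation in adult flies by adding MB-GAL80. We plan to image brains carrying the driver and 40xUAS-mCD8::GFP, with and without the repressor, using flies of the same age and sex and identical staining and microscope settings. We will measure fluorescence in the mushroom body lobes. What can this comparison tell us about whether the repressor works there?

Let S be the background-subtracted signal without GAL80, and let r be the fraction that the repressor removes. The signal with GAL80 is then R = S(1 − r), which gives r = 1 − R/S.

This estimate is informative only when S stands reliably above background. If S is near zero, a working repressor and a useless one both produce a dark image. That difficulty arises in the s-LNv and LNd clock neurons, which at least one sNPF-GAL4 line rarely labels despite the peptide maps. For those cells, a repressor has to be tested against a driver that marks them dependably.

Our measurement is in the mushroom bodies, which that same line labels consistently. There is ample signal to remove, and the brains without GAL80 supply S directly, so the ordinary comparison works.

We will therefore image both genotypes below saturation, outline the lobes, subtract background and calculate r from the group means. If the lobes lose their fluorescence while other labeled neurons stay bright, we will accept that MB-GAL80 represses the driver there and proceed.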